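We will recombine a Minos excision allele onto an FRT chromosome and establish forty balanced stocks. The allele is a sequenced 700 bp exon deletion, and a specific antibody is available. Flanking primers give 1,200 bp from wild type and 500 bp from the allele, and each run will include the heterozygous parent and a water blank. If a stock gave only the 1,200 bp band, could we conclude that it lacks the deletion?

One might fear that the balancer's product will mask the mutant's, but the heterozygous parent tests that in every run.

Discarding by band size resembles filtering mass spectra by intensity, which loses real but weak ions. Such losses require true cases that lack the chosen property. In a fresh Minos screen these can exist, since a line with intact exons and a normal band may lack detectable protein.

Here, however, we are following one defined deletion. Every carrier is missing the same 700 bp, so there is no atypical class to overlook, and the conclusion would be sound.

1. Amplify DNA from each stock with the two controls.
2. Confirm that the parent gives both bands and the blank gives none.
3. Keep stocks showing the 500 bp band, and discard those showing only 1,200 bp.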